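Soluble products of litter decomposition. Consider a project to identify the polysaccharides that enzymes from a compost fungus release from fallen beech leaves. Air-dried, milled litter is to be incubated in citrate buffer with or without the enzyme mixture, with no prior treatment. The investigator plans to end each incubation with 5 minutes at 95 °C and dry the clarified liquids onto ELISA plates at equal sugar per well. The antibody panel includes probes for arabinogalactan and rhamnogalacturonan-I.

A step meant to preserve a sample can also change it. In enzyme-free slurries of un-pretreated corn stover and switchgrass, five minutes at 95 °C leaves the liquid with much weaker arabinogalactan and rhamnogalacturonan-I signals. If this comes about through precipitation of proteins to which the glycans are attached, other tissues with such proteins could be affected as well. For beech litter and its digests, the loss is a possibility to examine before the main experiment.

The customary safeguard of heating the controls along with the digests is no help here. With no unheated sample, an epitope diminished by handling looks just like one that was scarce from the outset.

The essential step is therefore a direct comparison. Prepare duplicate litter incubations with enzyme and duplicates without it. Divide each while it is still a slurry, heat one part at 95 °C for 5 minutes, and chill the other. Remove the solids, assay the liquids for sugar, and coat equal amounts. Read every pair with one antibody to arabinogalactan and one to rhamnogalacturonan-I.

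Enzyme-free samples are easily handled without heat, by clarifying them in the cold and freezing the liquid. Digests that lose signal are harder. A reasonable candidate is 5 minutes on ice before the same cold clarification and freezing, although its success depends on whether the surviving enzymes act while the plates dry. Test this by adding the fungal mixture to a clarified control immediately before coating. Both signals must match those of the control without the addition, or the cold procedure is unsuitable.

For the beech project, the investigator should run the split samples before committing the full panel. Agreement permits the heat stop. If heating lowers a signal and the enzyme addition has no effect, the litter digests and their controls should all be processed cold.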